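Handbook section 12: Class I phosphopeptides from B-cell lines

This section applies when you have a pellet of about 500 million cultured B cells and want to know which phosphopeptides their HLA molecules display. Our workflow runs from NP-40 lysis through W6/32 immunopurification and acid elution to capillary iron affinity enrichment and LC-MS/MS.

Customary C18 desalting can discard hydrophilic peptides yet retain signal-suppressing detergents and polymers.

1. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂, because intact DNA clogs capillaries. Omit EDTA, which sequesters magnesium.
2. Load and wash the immunopurified peptides on a hydrophilic interaction (HILIC) tip in 90% acetonitrile/20 mM ammonium formate (pH 3). Peptides stay while detergent passes.
3. Release them with 50% acetonitrile/0.2% acetic acid, then dry completely.
4. Block iron-binding carboxylates with anhydrous 3 M methanolic HCl in the hood. Run two rounds of just 15 minutes to limit side reactions.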